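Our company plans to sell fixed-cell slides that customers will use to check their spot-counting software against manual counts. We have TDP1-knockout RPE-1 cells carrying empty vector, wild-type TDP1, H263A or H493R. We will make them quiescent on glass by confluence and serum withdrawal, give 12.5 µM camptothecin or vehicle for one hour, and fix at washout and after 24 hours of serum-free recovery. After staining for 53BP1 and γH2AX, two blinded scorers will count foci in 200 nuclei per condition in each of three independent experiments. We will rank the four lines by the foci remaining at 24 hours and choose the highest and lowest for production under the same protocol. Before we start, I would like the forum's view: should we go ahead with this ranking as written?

My first worry is that foci remaining at 24 hours reflect both how much damage formed and how quickly it cleared, so the ranking need not be a ranking of repair rates. But the product only needs reproducibly high and low counts, whatever their cause. The absolute count is therefore the right quantity, and the washout and vehicle samples already show where each line started.

Could replication muddy the counts? Camptothecin can give S-phase cells dense or pan-nuclear γH2AX that nobody can score. However, RPE-1 cells arrest well with confluence and serum withdrawal, and recovery stays serum-free. Nor should quiescence abolish the signal, because trapped topoisomerase I also produces breaks through transcription.

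Next I wonder whether all four lines could return to background by 24 hours, leaving me ranking noise. Wild-type TDP1 should bring counts close to it, but the other lines lack normal activity, and H493R can itself become trapped on DNA, so I expect some persistence. The vehicle controls and three independent experiments would reveal a lack of separation. A near tie at either end would hardly matter, since either line would serve.

Unequal transgene expression or loss of badly damaged cells could also shift the order. That would trouble me in a claim about the mutations, but production uses the same lines and protocol, so those effects should carry over to the slides you sell. Likewise, any difficulty keeping confluent cells on glass or resolving neighbouring foci will show up here, where two blinded scorers are doing the very task your customers will do.

I would go ahead as written. I expect wild-type to be lowest and H493R probably highest, with empty vector and H263A between them. I am only moderately sure of that order, but fairly confident that the experiment will identify a usable pair.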